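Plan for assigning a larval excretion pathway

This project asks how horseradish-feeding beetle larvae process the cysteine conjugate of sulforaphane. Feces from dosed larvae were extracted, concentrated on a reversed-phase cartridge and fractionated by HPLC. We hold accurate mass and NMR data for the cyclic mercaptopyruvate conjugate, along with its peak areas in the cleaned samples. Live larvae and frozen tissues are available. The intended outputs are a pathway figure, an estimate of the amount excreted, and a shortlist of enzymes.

A quick assignment to transamination could credit the larvae with a compound partly made at the bench. The isolated hydroxy form can arise spontaneously during cleanup from a 4-amino analogue. That analogue retains the cysteine nitrogen, suggesting oxidation to an imine and ring closure. Finding it and tracing its nitrogen therefore take priority.

1. We will analyze fresh crude extracts by LC-MS, including controls reared on a precursor-free diet. The target [M−H]− ions are 295.025 for the earlier-eluting amino form and 296.009 for the hydroxy form.

2. We will repeat the measurement after every purification stage and reinject the amino fraction at intervals. Growth of the hydroxy peak at its expense will indicate conversion.

3. For NMR material, we will extract freeze-dried feces with pure water, wash with dichloromethane to remove any co-eluting nitrile, proceed straight to preparative HPLC, and freeze-dry. Some conversion is still expected, and acid is not an established cause.

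4. Larvae will receive conjugate containing [¹³C₃,¹⁵N]cysteine, since carbon labels cannot follow nitrogen. Expected gains are four daltons for the amino form and three for the hydroxy form. Retention time will distinguish them at nominal m/z 299.

5. We will check for co-elution with the cysteine conjugate, whose nominal mass matches the amino form's ³⁴S isotopologue at 297 unlabeled and 301 labeled.

6. Before cloning, we will follow both products in tissue extracts with and without oxygen and a keto acid. Retained ¹⁵N will prioritize amino-group oxidizers, such as L-amino acid oxidases. Aminotransferases will lead if turnover needs a keto acid and the amino form is missing from fresh samples and short incubations.

If supported, the figure will run from cysteine conjugate through amino form to hydroxy form, marking oxidation as proposed and the final step as spontaneous, possibly during workup. Hydroxy amounts will be reported as potentially including converted precursor. The precedent is one isothiocyanate in one beetle, with no identified enzyme or measured conversion rate, and parallel transamination remains possible.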